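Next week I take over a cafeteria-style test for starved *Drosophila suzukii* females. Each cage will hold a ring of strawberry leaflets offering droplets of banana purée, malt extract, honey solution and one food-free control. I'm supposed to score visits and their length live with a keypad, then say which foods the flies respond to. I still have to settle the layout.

Ordinarily I'd use water or agar as the control, whichever was handy, but they aren't equivalent. On leaves, these females give agar at least five times the visits and over ten times the time, and the explanation is still missing. A real food might look unremarkable beside it.

I'll add two-droplet cages, about eight per pairing: each food against 12% agar, each against replenished water, and the blanks against each other. If the blanks match, water goes in the ring. Wherever they disagree about a food, I'll report both.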